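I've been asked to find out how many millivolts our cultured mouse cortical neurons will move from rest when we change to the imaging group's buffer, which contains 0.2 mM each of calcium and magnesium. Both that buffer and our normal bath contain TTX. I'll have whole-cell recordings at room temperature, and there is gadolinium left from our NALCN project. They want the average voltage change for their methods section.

Most people would sit at rest in current clamp, change the bath and read the voltage. Is there any reason for me to do more?

There would be if I were sizing NALCN. In cultures like ours, the Gd³⁺-sensitive response to low divalents reverses near −60 mV, so a small response at rest doesn't show that the channel contributes little. An opposing outward current might be responsible. For that question I'd need voltage steps, probably an estimate scaled from −100 mV, and genetic confirmation.

But the imaging group only wants the voltage change, whichever channels produce it. If inward and outward currents partly cancel, they will also cancel on the microscope, and that belongs in my answer. Gadolinium would remove part of what I'm meant to measure.

I'll keep TTX present to match their conditions, take a stable baseline, switch buffers and wash back. I'll watch the seal, since weak seals leak more in low calcium. Then I'll send them the mean change from rest and its spread, without any scaling.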